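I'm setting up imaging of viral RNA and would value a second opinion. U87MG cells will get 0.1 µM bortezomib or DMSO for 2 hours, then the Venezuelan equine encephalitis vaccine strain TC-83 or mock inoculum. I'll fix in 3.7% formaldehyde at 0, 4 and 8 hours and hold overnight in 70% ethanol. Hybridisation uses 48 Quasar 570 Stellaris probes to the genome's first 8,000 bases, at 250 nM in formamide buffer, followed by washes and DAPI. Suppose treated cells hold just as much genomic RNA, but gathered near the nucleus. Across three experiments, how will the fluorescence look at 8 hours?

Mock wells control for background in uninfected cells, so it is fair to ask whether infection or bortezomib induces other RNAs that bind your probes. A convincing false signal would need many of the 48 different oligos to bind the same transcript or site. Isolated matches give only faint background after formamide washes, and there is no reason to expect another virus here, so this is unlikely to matter.

Your target region does overlap the start of the abundant subgenomic RNA by roughly 500 bases. With even spacing, only about three probes would bind it. That could add some cytoplasmic haze, which may differ between treatments, but it should not hide the genomic pattern.

Clustering could also change the signal per molecule. Dyes spread along RNA should undergo little self-quenching, and ethanol permeabilisation generally gives short probes good access. Detector saturation is more practical to guard against, so set a common exposure on the brightest treated cells and collect z-stacks.

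At 8 hours, expect brighter, compact fluorescence beside the nucleus in treated infected cells, with dimmer peripheral cytoplasm, versus more dispersed cytoplasmic signal with DMSO. Integrated fluorescence per infected cell should be broadly similar, although merged spots will lower spot counts. Mock cells should remain near background.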